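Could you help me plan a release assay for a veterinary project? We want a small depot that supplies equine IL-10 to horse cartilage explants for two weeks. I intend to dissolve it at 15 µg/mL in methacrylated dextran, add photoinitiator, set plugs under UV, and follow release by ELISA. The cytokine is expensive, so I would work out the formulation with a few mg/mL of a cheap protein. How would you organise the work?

Spend some equine IL-10 on a small pilot at 15 µg/mL before optimising anything. A cheap substitute can mislead: concentrated lysozyme leaves 575 Da PEG diacrylate (PEGDA) completely, yet TGF-β1 and IL-4 at tens of µg/mL, cured into 4 kDa PEGDA with Irgacure 2959, give less than 2% detectable release into PBS. Initiator radicals are probably partly responsible. For IL-10 in dextran, treat this as a risk to check.

1. Decide how much active IL-10 the explants need. Make a few plugs as planned, and test what emerges by ELISA and a cell response, such as suppression of TNF secretion, against fresh IL-10.
2. Prepare four IL-10 solutions without polymer. Leave one alone, and give the others UV, initiator in the dark, or UV with initiator. If only the combination loses signal, the cure is implicated. If all read normally, protein could still be tethered or trapped in the plugs.
3. Take a known dilute spike through your collection buffer, tubes and freezer. Correct any loss there before blaming the material.
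4. If the cure or gel appears responsible, try soaking the protein into finished plugs first. The procedure to borrow from is for IL-4. Cure blank 100 µL gels of 10% w/v 4 kDa PEGDA, wash each for five days in 5 mL PBS at 37 °C, and sterilise. Then soak each for 24 hours at 37 °C in 500 µL of cytokine at 2.2 µg/mL. With IL-4, expect about two-thirds of the estimated uptake back within a week in serum-containing medium. Estimate your own uptake from depletion of the soak, allowing for losses in a gel-free tube.
5. Run soaked and cured-in plugs together, each in 2 mL medium with 10% fetal bovine serum, replacing it whenever you sample. Measure amount and activity for two weeks.

Take forward the route that meets the explants' dose, keeping your original method only if its pilot passes.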